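A hasty reader takes a dish rich in pancreatic progenitor markers for a dish of future insulin-making cells. Those same cells may also express intestinal genes and mature poorly, possibly because their regional identity has shifted.

Testis sections invite a similar mistake. Cut edge-on, the junction network that seals each tubule looks like dots and arcs whether it is whole or in pieces. In both cases, a visible sign outlasts the capacity it supposedly reports.

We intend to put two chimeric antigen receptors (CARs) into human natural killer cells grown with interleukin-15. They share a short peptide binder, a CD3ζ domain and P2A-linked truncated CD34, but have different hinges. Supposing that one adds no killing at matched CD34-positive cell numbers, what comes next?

Matching rests on an indirect sign, which hides any failure further along.

| System | Sign | Still required |
|---|---|---|
| Pancreas | Identity markers | Maturation |
| Testis | Protein position | Sealing |
| Killer cells | CD34 | CAR accumulation |

Armed cells could therefore be overcounted, and the hinge wrongly faulted.

In T cells, one of two similar constructs can make plenty of P2A-linked marker but scarcely any CAR, for unknown reasons. In natural killer cells this is only a suspicion. Test it before further matching by blotting equal amounts of reduced lysate for the cytoplasmic part of CD3ζ. An expressed CAR should give a band above 16 kDa that untransduced cells lack. If it is missing, sequence the plasmid and retest without the marker. Extra cells cannot make the comparison fair.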